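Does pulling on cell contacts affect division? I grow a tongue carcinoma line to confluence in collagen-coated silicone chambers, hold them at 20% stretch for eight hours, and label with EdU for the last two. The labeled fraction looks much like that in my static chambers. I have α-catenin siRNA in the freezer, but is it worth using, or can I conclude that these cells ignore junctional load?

Most people would try the knockdown next, but there may be no net effect to abolish. Stretch can activate growth-promoting focal adhesion kinase (FAK), even with barely visible focal adhesions, hiding junctional inhibition.

Compare stretched and static chambers with vehicle, FAK inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. Inhibit from two hours before stretch through labeling, static chambers included. An EdU drop that emerges with inhibitor and vanishes with α-catenin knockdown implicates junctions. Labs report mixed results, so check that stretch raises phospho-FAK in your line and that your dose prevents this.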